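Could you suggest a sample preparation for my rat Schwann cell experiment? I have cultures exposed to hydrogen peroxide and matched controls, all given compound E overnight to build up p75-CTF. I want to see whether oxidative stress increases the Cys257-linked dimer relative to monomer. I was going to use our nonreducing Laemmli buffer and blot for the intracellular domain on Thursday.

Add β-mercaptoethanol to that buffer at 1%, about 140 mM. With none, p75-CTF can streak and yield too little monomer, probably because it aggregates, and you could mistake that for increased dimerization. The membrane-embedded disulfide tolerates this low dose, whereas standard 5% buffer may split it. Do not swap in equimolar DTT, which can reduce the dimer. Give peroxide and control samples the same heating and time in buffer. Support for this dose is limited, so before Thursday, try spare lysate at 0%, 1% and 5% in well-spaced lanes, looking for recovered monomer alongside surviving dimer.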